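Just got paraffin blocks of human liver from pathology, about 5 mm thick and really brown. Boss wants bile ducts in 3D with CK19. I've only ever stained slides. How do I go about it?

I'd dewax, bleach, stain with an iDISCO style protocol and image on a light sheet. Allow about a month, and start with a 1 to 2 mm slab, since antibodies penetrate liver slowly. First confirm that your CK19 antibody works on a section from that block.

1. Melt off the wax at 60 to 65°C, then use several xylene changes over a day or two. Leftover wax ruins staining and clearing.
2. Wash in ethanol, then methanol. Bleach in 5% peroxide in methanol overnight at 4°C, repeating until pale.
3. Rehydrate and quench remaining pigment in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS twice for an hour, then overnight. Quench before antibodies, since doing it afterward, as on slides, can suppress your label. Results vary between labs, so compare a piece without copper.
4. If CK19 needs retrieval, try 10 to 30% formic acid for three hours and wash. Hot slide buffers can destroy blocks.
5. Permeabilize for two days with Triton and DMSO, then block for two days in donkey serum.
6. Incubate with CK19, starting around 1:100 to 1:200, for seven days at 37°C with rocking and azide. Wash for a day or two.
7. Repeat with Alexa 647 secondary at 1:500, since liver autofluorescence is strongest in green.
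8. Dehydrate through methanol (tetrahydrofuran if blocks stay opaque), delipidate in dichloromethane, and clear in dibenzyl ether, using a fume hood.

Book the microscope now and check that it tolerates dibenzyl ether. Ethyl cinnamate is a gentler alternative, and a confocal works for 0.5 mm slices.

Cut your pilot through the middle to check penetration. If only the rim stained, go thinner or incubate longer.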